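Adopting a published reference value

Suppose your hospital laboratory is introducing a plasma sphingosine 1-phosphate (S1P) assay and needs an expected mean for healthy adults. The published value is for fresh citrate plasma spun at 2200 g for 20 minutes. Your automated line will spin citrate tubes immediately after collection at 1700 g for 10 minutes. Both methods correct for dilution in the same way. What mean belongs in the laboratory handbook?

Most people would copy the published mean, or raise it to allow for gentler spinning. However, a moderate spin that removes most platelets reads slightly below a long, hard one. This varies by laboratory, so test your line.

1. Run several healthy donors' split blood through both protocols, measuring platelets and S1P.
2. If your plasma retains many platelets, re-spin it after separation and before freezing (15,000 g, 10 minutes), then repeat the comparison.
3. Calculate exp(mean(ln(local/published))) from the paired protocol readings.

Enter the published mean multiplied by that factor.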